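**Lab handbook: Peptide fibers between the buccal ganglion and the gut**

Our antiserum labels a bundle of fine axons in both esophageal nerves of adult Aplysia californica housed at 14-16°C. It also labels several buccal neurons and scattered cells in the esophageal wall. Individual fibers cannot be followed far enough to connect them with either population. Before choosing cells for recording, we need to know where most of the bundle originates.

Ligate one nerve in the living animal, wait three days, and find the segment that has lost staining.

1. Anesthetize the animal and keep its body in cooled, aerated seawater. Make a 1-1.5 cm incision in or just above the foot to expose the caudal-ventral buccal mass.
2. Tie one esophageal nerve with 6-0 silk, midway between the ganglion and the first branches. Tighten enough to effectively sever it, since spared axons will keep staining. Leave its partner as the control.
3. Suture and seal with cyanoacrylate. Check recovery by offering food, which the animal should accept after a day.
4. **Wait 72 hours from the time of tying.** Fast axonal transport suggests that overnight is enough, but the predicted accumulation may be absent. Fading probably depends on the slower degeneration of disconnected axons. Expect unchanged staining at 24 hours and inconsistent staining at 48.
5. Dissect out the ganglion with both nerves attached, so that they receive identical treatment. Fix overnight in 4% paraformaldehyde, 0.2% picric acid and 25% sucrose in 0.1 M phosphate buffer, then immunostain.
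6. **Score loss along each segment against the control nerve.** Looking only across the tie confuses loss with accumulation. Fading on the ganglion side indicates mostly peripheral cell bodies, and fading on the gut side would indicate central ones. The connected segment need not brighten. Remaining fibers may be incompletely degenerated or of the opposite origin, and an unchanged nerve is inconclusive.
7. Confirm by backfilling with biocytin toward the suspected source and staining for the peptide. Use several preparations, because small neurons fill poorly.

The schedule rests on limited, qualitative evidence for one peptide, and three days may not be optimal. Include a longer interval for a new peptide when animals allow. Establish a separate time course for other temperatures, other species or isolated nerves.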